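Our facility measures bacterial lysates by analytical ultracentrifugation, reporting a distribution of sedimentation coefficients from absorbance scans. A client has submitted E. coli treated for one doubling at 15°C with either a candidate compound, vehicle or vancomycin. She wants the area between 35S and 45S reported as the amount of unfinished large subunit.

Boundary speed depends on mass, buoyancy and shape, and absorbance reports RNA of any age. The integral therefore includes everything moving at that speed. Vancomycin under these conditions can contribute a particle near 40S, possibly from lysis, so its area cannot be presumed to match vehicle. Support for this is sparse, so compare those samples directly.

It follows that the area should be reported as unassigned material. To assign it, request harvests within minutes of dosing, analyze preparative fractions for immature rRNA and assembly factors, and check that pulse-labeled particles mature after washout.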